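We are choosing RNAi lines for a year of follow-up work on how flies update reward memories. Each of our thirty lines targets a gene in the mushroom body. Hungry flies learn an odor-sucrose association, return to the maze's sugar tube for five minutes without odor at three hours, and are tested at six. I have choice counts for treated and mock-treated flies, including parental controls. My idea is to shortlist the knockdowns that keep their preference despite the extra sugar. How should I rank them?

Hold off on ranking, because retained preference is what normal flies should show after that treatment. Sucrose given in maze tubes generally fails to weaken this memory. Your shortlist could therefore reflect noise and baseline learning. Look at the parental controls: if sugar did not lower their scores, there was no loss for a knockdown to prevent.

Use the existing mock-treated scores to identify lines that remember adequately, then retest them with the sugar in housing-type vials.

1. House all genotypes in 25 ml vials containing 3 ml of 1% agar and filter paper, near 23°C and 60% humidity.
2. Three hours after training, transfer them for five minutes to matching vials lined with either dried sucrose paper or plain paper. Add no scent, as even an unfamiliar odor can protect the memory and create false hits. Process treatments together, alternating their order.
3. Return them to sugar-free agar until the six-hour test.
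4. Compute PI = (flies at the rewarded odor − flies at the other)/total. Average reciprocal trainings, aiming for ten or more such replicates per condition.
5. Establish the loss in parental controls before running the whole collection. Verify that five minutes of ordinary food, or sucrose three hours before training, leaves scores unchanged, so that you are not screening for satiety.
6. For each genotype, calculate loss = plain-paper PI − sucrose PI. Rank lines by how far their loss falls below that of both parents. Test the genotype-by-treatment interaction, allowing for multiple comparisons.
7. Repeat promising lines and confirm that they eat the sugar.

Step 5 matters because the vial requirement rests on one laboratory's work and its cause is unknown. Vial-trained flies also respond in vials, so merely choosing a container unlike the training tube is not enough. Validate any screening plate against housing vials. Your hits will be candidates for regulating memory expression, since this assay cannot demonstrate erasure.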